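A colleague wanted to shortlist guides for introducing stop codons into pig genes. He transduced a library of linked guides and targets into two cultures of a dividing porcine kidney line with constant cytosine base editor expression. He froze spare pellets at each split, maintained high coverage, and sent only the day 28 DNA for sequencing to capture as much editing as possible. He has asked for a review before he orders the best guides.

The order should wait, because day 28 may be past the peak. Beyond about three weeks, editing can decline and replicates diverge despite high coverage, possibly as poorly editing cells outgrow permanently edited ones.

He should sequence the pellets nearest days 3, 6, 10, 14, 17 and 21. Days 10–17 are the likely plateau, though that needs confirming in pig cells. He should choose consecutive harvests where editing is near its highest and both cultures and adjacent days agree. Within each culture, summed edited reads over summed total reads then gives each guide's editing at each position. Day 28 belongs only if it matches that plateau.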